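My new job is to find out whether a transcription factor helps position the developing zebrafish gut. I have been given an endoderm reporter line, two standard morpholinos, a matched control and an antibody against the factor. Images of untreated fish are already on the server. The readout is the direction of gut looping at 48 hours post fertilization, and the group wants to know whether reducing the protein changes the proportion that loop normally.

Is there any reason to depart from injecting eggs? Delivery becomes a problem when a gut experiment runs at about 6–8 days, by which time the injected oligo has largely worn off. At that age, a 20 µM bath can give partial knockdown in the mid-intestinal enterocytes that take up swallowed material by pinocytosis.

My endpoint is at 48 hours, though. That is well within the usual working period of an injected morpholino, and these embryos do not yet have a functioning gut through which to take up a bath. Ordinary injection is the right choice.

I will inject at the one-cell stage, first titrating each oligo to find a dose without general toxicity. Each clutch will also supply control-injected and uninjected siblings. I will confirm protein reduction with the antibody, match embryos by stage so that delay is not mistaken for failed looping, and score leftward, rightward and unlooped guts blind. If both oligos shift the proportions in the same way across clutches, I will follow up with a rescue or a mutant.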